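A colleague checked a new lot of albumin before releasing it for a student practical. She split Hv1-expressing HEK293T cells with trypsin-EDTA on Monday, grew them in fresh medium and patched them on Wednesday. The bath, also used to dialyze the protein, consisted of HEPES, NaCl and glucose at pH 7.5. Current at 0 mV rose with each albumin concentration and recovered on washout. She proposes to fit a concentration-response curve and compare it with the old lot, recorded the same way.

Currents grow like this because albumin moves Hv1 activation toward more negative voltages, so more channels open at a fixed test voltage. That readout fails when EGTA or EDTA is present outside the cell during recording. In HEK293T cells, the chelator itself supplies a shift of around −40 mV, and a perfectly good lot can then look inactive.

The only EDTA in this work was used to detach the cells two days earlier. They have since been in fresh medium, and neither the recording bath nor the dialyzed protein contains chelator. Her baseline is therefore suitable, and the analysis can proceed as proposed.

She should divide each current by the same cell's baseline and fit I/I0 = 1 + A × c^n/(EC50^n + c^n), where c is albumin concentration, A is the maximal fractional increase and n is the Hill coefficient. If EC50 and A agree with the old lot within the lab's usual tolerance, she can release the new one. No additional bath conditions are needed.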